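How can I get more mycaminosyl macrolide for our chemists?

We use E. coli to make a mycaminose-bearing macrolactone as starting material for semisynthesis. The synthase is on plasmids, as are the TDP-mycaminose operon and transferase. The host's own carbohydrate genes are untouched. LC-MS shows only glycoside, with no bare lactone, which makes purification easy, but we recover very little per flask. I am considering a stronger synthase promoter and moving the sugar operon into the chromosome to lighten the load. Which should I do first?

Before doing either, find out how much lactone the cells make without the sugar genes. Installing such a pathway can cut polyketide output more than tenfold, and the little that remains may be fully glycosylated. Your clean chromatogram would look the same either way.

1. Grow your producer beside a matched strain lacking the sugar genes. Calibrate lactone and glycoside separately and check extraction recovery, since an amino sugar alters ionization and partitioning.

2. Using molar concentrations, calculate R = (glycoside + leftover lactone) / (lactone in the control). Near one, proceed to the synthase. Far below one, tackle sugar metabolism first. Read 1/R as approximate headroom, without counting on recovering all of it.

3. For low R, the most valuable change is to knock out rmlC, wecDE and vioAB, wherever your host has them. These pathways divert TDP-4-keto-6-deoxy-D-glucose, which is also the precursor of mycaminose. Leave rmlA and rmlB, which make it.

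4. Be ready for a 10- to 20-fold rise. Run your normal dilution plus further tenfold and hundredfold dilutions, covering about 0.5 to 30 times the parent titre, or up to 100 times for stacked changes.

5. Try extra sugar gene copies in the deletion host, such as a plasmid on top of an integrated operon. Simply lowering copy number in your present host could cost you titre.

6. Then improve the synthase, for example with a tuned editing thioesterase or by restoring native docking domains if they were replaced. Expect less than twofold from each.

Compare every change with its parent in biological triplicate, choose by absolute glycoside titre, and update R.

The support for this comes mainly from desosamine production in shake flasks, and nobody has established why output falls without aglycone building up. Your gain with mycaminose could differ, which the comparison of knockout and parent will reveal.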